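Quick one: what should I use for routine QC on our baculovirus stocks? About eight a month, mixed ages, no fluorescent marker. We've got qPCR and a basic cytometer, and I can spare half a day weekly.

I'd use your cytometer to measure infectious titer by gp64 surface staining. Assuming these are AcMNPV stocks, it needs no reporter and gives an answer overnight. qPCR also counts genomes in inactive particles, so it will overestimate your older stocks.

Run four stocks every other week. As a starting point, put 0.5 mL of log-phase Sf9 cells at 2 million per mL, over 95% viable, into each well of a 24-well deep-well block. Add 0.5 mL of virus to give five tenfold final dilutions from 1:100, in duplicate, and shake at 27°C. Include uninfected cells and a reference stock. Harvest at a fixed time, around 14 to 16 hours, to limit secondary infection. Stain with PE-conjugated anti-gp64 (clone AcV1) for 20 to 30 minutes in the cold, wash, and collect 10,000 cells. Titrate the antibody on your first run. Expect an hour of setup late in the day and two or three hours the next morning.

Use dilutions giving roughly 2 to 20% positive cells after subtracting background. Infectious units per mL are approximately the fraction positive times the cells at infection, divided by the mL of undiluted stock added. For example, 10% of a million cells from 0.001 mL gives 100 million per mL. Healthy amplified stocks are usually around that or several times higher. If the reference shifts more than two- to threefold, check the cells and repeat.

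qPCR after nuclease treatment is a good alternative for fresh stocks when you need a same-day estimate, once calibrated against infectious titer. Endpoint dilution is the cheap fallback, but takes about a week and is harder to score without a marker.

Keep working stocks dark at 4°C and retiter before use if the last result is over three months old. Freeze your reference in single-use aliquots at −80°C so it doesn't decline alongside the stocks you're checking.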